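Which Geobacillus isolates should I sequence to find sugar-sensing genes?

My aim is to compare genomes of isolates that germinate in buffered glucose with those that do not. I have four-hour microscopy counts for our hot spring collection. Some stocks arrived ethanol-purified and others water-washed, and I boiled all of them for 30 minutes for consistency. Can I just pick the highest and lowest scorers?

Not yet, because your groups may reflect purification history. Ethanol or boiling alone activates these spores, whereas boiling after ethanol can almost erase their glucose response. You could end up seeking genes to explain false negatives.

Regrow the isolates and give them all one activation: wash only in water, heat at 100 °C for 30 minutes and cool on ice. Then repeat the counts. Evidence across strains is limited, so also try ethanol alone (50%, one hour, 25 °C, four water washes) on fresh portions before sequencing anything as a nonresponder.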